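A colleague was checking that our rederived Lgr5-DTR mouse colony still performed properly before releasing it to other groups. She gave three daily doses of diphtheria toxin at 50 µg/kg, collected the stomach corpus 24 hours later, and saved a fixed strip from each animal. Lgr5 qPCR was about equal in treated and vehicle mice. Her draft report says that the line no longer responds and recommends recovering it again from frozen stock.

The recommendation is premature, because a fully responsive colony could give this result. Chief cell loss increases stromal Rspo3, and surviving gland and isthmus cells seem to answer by making more Lgr5. After three days, that extra expression can replace everything the dead cells contributed. Hybridizing sections for Lgr5 would pick up the same survivors.

The decision should rest on her fixed strips. She should stain for the chief cell protein gastric intrinsic factor (GIF), together with GSII and Ki67, and score upright glands at matched corpus positions, listing GIF+GSII+ cells separately. Each animal's depletion is 1 − (GIF+ cells per gland ÷ vehicle mean). A provisional pass mark of 80–90% is reasonable, though it needs a pilot.

If basal GIF+ cells are nearly gone only in treated mice, histology confirms their absence, and nearby Ki67 is increased, the line works. If they remain intact, her concern stands. Findings on Lgr5 persistence are few and vary between labs, so she should compare both markers over time in this colony.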